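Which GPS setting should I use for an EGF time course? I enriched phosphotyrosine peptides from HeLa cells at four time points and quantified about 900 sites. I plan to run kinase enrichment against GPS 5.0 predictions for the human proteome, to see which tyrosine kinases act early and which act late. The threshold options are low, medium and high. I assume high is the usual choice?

Start with low. Tightening GPS 5.0 tyrosine predictions from a 15% to a 4% false-positive rate makes substrate sets overlap more, even between distant relatives, which blurs your comparison. One unproven explanation is that many models score the same well-studied sites highest.

At 15%, 9% and 4%, divide each pair's shared known phosphosites by their union, and count kinases reaching about 0.5 with any other. Choose the lowest count with adequate coverage. Also check whether sites in more databases attract more kinases at 4%, which suggests study bias. Reassess any other predictor or kinase class separately.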